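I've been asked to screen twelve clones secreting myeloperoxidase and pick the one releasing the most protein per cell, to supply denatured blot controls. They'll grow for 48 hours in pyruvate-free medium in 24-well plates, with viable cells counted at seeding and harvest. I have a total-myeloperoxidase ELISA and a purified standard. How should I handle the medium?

Faster growers might seem to have an unfair advantage, but the cell counts let me correct for that. Then there's the time the product spends unprotected, during which one form can turn into another. Stored peptide–RNA particles show that broad pattern, apparently becoming gentler on cells, probably because free peptide dwindles.

In my wells, hydrogen peroxide may well inactivate much of the enzyme, and more in some clones than others. For a comparison of intrinsic activity I'd need catalase during culture and collection, washed away before the assay. But the conversion misleads only if my answer depends on which form is present. The ELISA counts active and inactive protein, and the material will be denatured anyway.

I'll culture as usual without catalase, spin out debris, dilute into the ELISA's range of roughly 0.5–30 ng/mL, and rank by antigen per cell.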